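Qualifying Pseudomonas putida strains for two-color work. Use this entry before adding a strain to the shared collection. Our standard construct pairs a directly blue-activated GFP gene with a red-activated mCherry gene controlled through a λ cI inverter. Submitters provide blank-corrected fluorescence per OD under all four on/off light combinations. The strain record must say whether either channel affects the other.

1. List expected cI for each condition. It peaks when mCherry is off and can suppress GFP without a designed target, so an uninduced neighbor is an unsafe baseline.
2. Under constant blue, divide GFP with red by GFP without red. Above one suggests repressor-associated suppression, the reverse of what mCherry burden predicts. Near one may mean independence or cancellation.
3. Repeat with the inverter removed, because a lost red dependence implicates that part.
4. Record your measured ratios. The supporting evidence comes from one E. coli strain and may not transfer.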